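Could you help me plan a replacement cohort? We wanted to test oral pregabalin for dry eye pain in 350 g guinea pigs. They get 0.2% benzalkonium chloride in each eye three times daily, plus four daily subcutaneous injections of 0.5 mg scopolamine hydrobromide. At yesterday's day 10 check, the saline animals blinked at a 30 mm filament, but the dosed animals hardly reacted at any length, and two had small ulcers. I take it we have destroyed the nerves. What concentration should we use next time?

You probably do not need new animals. This regimen normally causes a spell of near-anesthesia about now, followed by heightened sensitivity by day 21, even with exposure continuing. Yesterday's readings cannot establish lasting nerve loss.

1. Get both ulcers seen by the veterinarian today, and remove any animal that reaches a humane endpoint.
2. Keep the others on the same doses, under close observation.
3. Make day 21 your baseline. After noting blink rate and eyelid opening, retract the filament from 60 mm, 5 mm at a time, until two touches out of three produce blinking. Expect about 50 mm.
4. Assign groups randomly once eyes are still dry, largely free of edema and ulcers, and more sensitive than controls. Otherwise, review welfare and repeat later. The timing is only thinly documented, so these checks decide.
5. Give pregabalin or vehicle on days 22–35 without stopping either inducer.
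6. Test the groups side by side. Vehicle animals should remain hypersensitive, and a return toward normal counts as relief only if the cornea is no worse.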